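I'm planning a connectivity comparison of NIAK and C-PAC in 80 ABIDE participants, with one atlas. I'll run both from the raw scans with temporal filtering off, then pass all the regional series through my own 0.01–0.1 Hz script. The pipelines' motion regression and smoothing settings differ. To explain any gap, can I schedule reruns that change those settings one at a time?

Yes, though the design resembles one that goes wrong. Comparisons of prepared outputs depend on other people's processing labels, and a false label hides a difference that then gets blamed on another step. In ABIDE's prepared release, NIAK's "filtered" series equal its unfiltered ones, while the other three pipelines are band-passed. Users of those files need to compare variants and spectra, then match filtering, before ranking explanations.

That problem requires you to rely on an inherited claim that the filter ran. You start from raw scans and filter both outputs with one script, so your comparison is already matched.

Go ahead with the reruns. Keep subjects and atlas fixed, change motion regression alone, and measure how the within-subject gap in Fisher z moves. Restore that setting, then do the same for smoothing.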